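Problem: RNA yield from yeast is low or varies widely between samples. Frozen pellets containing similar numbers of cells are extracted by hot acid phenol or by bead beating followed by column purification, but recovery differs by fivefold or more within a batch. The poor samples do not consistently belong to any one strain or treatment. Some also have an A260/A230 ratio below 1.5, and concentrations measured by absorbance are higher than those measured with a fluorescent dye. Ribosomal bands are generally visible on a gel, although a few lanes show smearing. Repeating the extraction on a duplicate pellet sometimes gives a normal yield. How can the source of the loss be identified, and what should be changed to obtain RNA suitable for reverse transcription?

The likeliest cause is uneven lysis, since duplicate pellets can give normal yields. The low A260/A230 and inflated absorbance suggest phenol or guanidine carryover, so compare yields by fluorescence.

Re-extract the debris from a few good and poor samples, and save fractions along the way. Substantial RNA in the debris indicates poor lysis, whereas RNA in the crude lysate but not the final sample indicates purification loss.

1. For poor lysis, use about 2 to 5 OD600 units of log-phase cells and resuspend completely. Incubate with acid phenol and SDS at 65°C for 45 to 60 minutes, vortexing every 10 minutes. Alternatively, beat with a fixed volume of 0.5 mm beads for five 1-minute rounds, cooling between them and rotating tube positions.
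2. For purification losses, stay within column capacity, load only cleared lysate and check the ethanol additions. When precipitating, add glycogen and avoid overdrying.
3. Smearing suggests degradation during thawing. Keep pellets on dry ice until lysis reagent is added, and process fewer at once.

Remove carryover with an extra chloroform extraction and ethanol wash, or an extra column wash and dry spin. If yields still vary, use hot phenol followed by column cleanup.

Before reverse transcription, treat with DNase and look for sharp ribosomal bands and both absorbance ratios near 2. Include a no-RT control, and test for inhibition by reverse transcribing two RNA dilutions.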